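# Missing ATP7A staining in missense fibroblasts

## Unstained cells can have normal amounts of protein

In skin fibroblasts from Menkes patients, some missense variants give no convincing ATP7A immunofluorescence yet give normal-looking Western bands. Staining alone overcalls protein loss: expect roughly a third of unstained missense lines to have a normal band. Slightly reduced protein can also stain faintly or not at all.

Endogenous ATP7A stains weakly once it spreads out from the trans-Golgi network. Even wild-type signal becomes diffuse and very faint in copper, whereas Golgi-trapped variants keep their signal. Staining remains the right way to follow visible protein: compare copper loading with chelation (50 µM bathocuproine disulphonate, 2 hours), co-staining for the Golgi marker GS28. Golgi signal that persists in copper indicates trapping.

## Blot before calling a null

Blot unstained lines beside healthy and ATP7A-deleted cells. A normal band excludes protein loss. If the band is weak or absent, quantify mRNA and sequence RT-PCR products spanning the mutated exon. If you cannot blot, report "not detected by staining, protein level unknown".

Workable conditions are 25 µg of lysate per lane, with anti-ATP7A ab13995 at 1:1,000 and anti-GAPDH at 1:5,000 overnight at 4 °C.

## Normal mRNA amounts can hide exon skipping

Apparent missense changes can disrupt splicing without lowering total transcript. Among unstained lines with normal mRNA amounts, exon skipping with no detectable protein is about as common as a normal band. Compare splicing with healthy cells, which themselves skip exon 10 in some transcripts.

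When protein is reduced despite normal mRNA amount and splicing, a workable approach is to compare cultures at 30 °C and 37 °C, or with and without the proteasome inhibitor bortezomib (about 20 µM, 20 hours). More protein after either treatment supports instability. No increase leaves the cause unknown.

## A normal band does not give a location

The unstained variants may be dispersed in post-Golgi vesicles or the plasma membrane, but this has not been shown. They could instead be spread through the endoplasmic reticulum or, less likely, have their epitope masked in fixed cells.

The mismatch between stain and blot is known for endogenous protein in fibroblasts, with ab13995 and paraformaldehyde fixation. Whether it extends to other antibodies, other cell types or overexpressed protein is not established.

Report an unstained line with a normal band as "protein present, location unresolved". Locate the protein before assigning a specific trafficking defect, trying fractionation or surface labelling first.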